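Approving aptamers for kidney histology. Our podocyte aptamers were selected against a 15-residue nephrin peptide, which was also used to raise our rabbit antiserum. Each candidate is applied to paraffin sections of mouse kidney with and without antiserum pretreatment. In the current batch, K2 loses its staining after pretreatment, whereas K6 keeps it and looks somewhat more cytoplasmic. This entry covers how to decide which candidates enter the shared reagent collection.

Fifteen residues are enough for two linear epitopes of seven or eight residues each. The rabbit's antibodies may cluster on one while K6 binds the other, in which case no dose of serum would block it. Record K6 as unresolved and proceed as follows, giving priority to the bead assay and tissue competition.

1. Bind the blocking antiserum to protein A beads and wash. Use the same serum, because its coverage is what you are testing.
2. Incubate half with 3 µM peptide for one hour and half without, then wash three times. This leaves peptide held by antibody. Pre-immune beads can reveal nonspecific sticking.
3. Add K6 to both preparations at 1 µM for one hour. Run K2 separately as a negative control, since its site should be occupied.
4. Wash three times, release the DNA with 0.15 M NaOH, and add equimolar HCl so that the eluate can be amplified.
5. Quantify replicates by real-time PCR with a standard curve. Enrichment equals copies with peptide divided by copies without. Enrichment of K6, with K2 near background, indicates that K6 fits alongside the antibodies.
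6. Pre-incubate 250 nM K6 with 12.5 µM recombinant nephrin containing the peptide region, and leave both on the section during staining. Target-dependent signal should fade. An aptamer against an unrelated protein should be unaffected, which excludes general DNA binding by the competitor.
7. Blot a K6 pull-down from kidney homogenate with nephrin antibody to confirm recognition of endogenous protein.
8. Compare K2 and K6 after heat-induced antigen retrieval. Their patterns may converge, because fixation and compartment affect epitope exposure.

Approve K6 if steps 5 to 7 agree. If they fail with sound controls, suspect another target. This procedure has a narrow evidence base and neither maps epitopes nor excludes additional targets, so check nephrin-null sections when available.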